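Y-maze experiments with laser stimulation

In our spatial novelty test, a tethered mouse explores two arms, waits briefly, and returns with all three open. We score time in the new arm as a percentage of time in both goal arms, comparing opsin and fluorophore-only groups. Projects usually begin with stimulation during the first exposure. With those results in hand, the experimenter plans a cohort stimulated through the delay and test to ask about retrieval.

Establish a new control baseline before ordering that cohort.

1. Assume controls will score 50–55%. Light that is harmless during sampling can erase preference when given through the delay and test, even without opsin.
2. Pilot tethered, opsin-free mice with no light and with each schedule, because evidence for this collapse is limited.
3. Use the delay-and-test mean to calculate mice per group: 16 × SD²/(mean − 50)². This gives about 80% power to detect complete abolition.
4. Redesign unless that mean clearly exceeds 50%, because controls at chance leave no deficit to detect.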